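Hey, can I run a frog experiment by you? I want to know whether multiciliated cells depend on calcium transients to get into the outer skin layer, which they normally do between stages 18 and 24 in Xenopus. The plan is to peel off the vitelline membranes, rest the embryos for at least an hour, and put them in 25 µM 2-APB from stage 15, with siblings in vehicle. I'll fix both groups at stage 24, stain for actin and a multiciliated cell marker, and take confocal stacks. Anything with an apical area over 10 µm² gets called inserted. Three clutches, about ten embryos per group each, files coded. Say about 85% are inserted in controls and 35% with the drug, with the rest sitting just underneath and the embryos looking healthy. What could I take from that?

Since stage 24 is the end of the normal insertion window, I'd first ask whether the treated cells are just late. A general developmental lag would have to be substantial to turn 85% into 35%, putting the embryos around the middle of that window, a few hours behind. You would see that in their shape and other staging landmarks, so it is unlikely in healthy embryos that really are at stage 24. The cells themselves could be inserting slowly in an otherwise punctual embryo, but that would still mean normal insertion depends on something the drug inhibits. It only limits whether you can say they never get in.

The other thing I'd weigh is what 2-APB acts on. At 25 µM it is a reasonable way to suppress calcium transients, but it affects IP3 receptors, store-operated entry, some TRP channels and gap junctions, and it reaches the neighbouring tissues too. That matters a lot if you want to name a channel or say the calcium acts inside the multiciliated cells, and less for your broader question. General toxicity or failed specification is a poor explanation, because the embryos look well and the marker-positive cells are present just beneath the surface. Scoring the fraction inserted also protects you against changes in cell density.

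So you could conclude that 2-APB strongly impairs insertion by stage 24, at the step of entering or expanding into the outer layer, and that this supports a role for calcium signalling in normal insertion. I'd run it as planned and describe the cells as not inserted by stage 24. A batch fixed around stage 28 would tell you whether they catch up, and calcium imaging plus an independent, cell-targeted calcium buffer would let you attribute the effect specifically to their own transients.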